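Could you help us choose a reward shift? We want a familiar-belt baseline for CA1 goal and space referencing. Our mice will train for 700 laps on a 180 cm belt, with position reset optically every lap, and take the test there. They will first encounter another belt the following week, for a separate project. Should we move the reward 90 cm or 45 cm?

Accumulating encoder drift would be most people's concern, but your optical reset deals with that. Using two environments does raise the question of order, since earlier learning can shape responses to whatever follows. On a second belt, CA1 can remain mostly goal-referenced despite matched training, though labs disagree and anyone comparing belts should check their own rig. That requires the mouse to have met a second belt, and your measurement ends before yours do. It is a valid baseline as planned.

Use the customary 90 cm, which separates the classes most widely. Record about 100 laps on each side of the move. With a 15 cm tolerance, call circular shifts up to 15 cm space-referenced, those of at least 75 cm goal-referenced, and the rest intermediate.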